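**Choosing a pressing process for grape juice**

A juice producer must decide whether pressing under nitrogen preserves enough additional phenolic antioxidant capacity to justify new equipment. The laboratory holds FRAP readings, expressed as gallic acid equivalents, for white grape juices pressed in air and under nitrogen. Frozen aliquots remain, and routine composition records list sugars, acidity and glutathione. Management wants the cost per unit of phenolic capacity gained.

The cost estimate depends on a difference that untreated FRAP readings may exaggerate. Excluding air can preserve glutathione as well as phenolics. Although such a thiol may barely register alone, two moles per mole of phenol can roughly double the reading, and certain pairs give nearly five times their sum. Retained glutathione could therefore pass for a large phenolic gain. Neither subtracting its individual signal nor allowing it one or two extra electrons is a dependable correction.

Begin by testing additivity. Read a representative phenol and glutathione separately and together at several ratios, holding each final concentration constant between the separate and mixed tubes. Express the bias as 100 × (mixture − sum)/sum. Repeat this with spiked juice, because the expected factors rest on a handful of pure compounds.

Next, measure the phenolic contribution of each juice. Add mercury(II) acetate, at about 2.5 moles per mole of thiol, before the FRAP reagent, and read after six minutes at room temperature. If total thiol is uncertain, run a dose series and work on the plateau where the tubes are clear. Under one equivalent leaves thiol active, while over 2.5 produces haze, and either raises the result. Accept the treatment only if the blank is unaffected and a masked standard mixture falls within about 10% of its phenol alone. Mercury is highly toxic, so work away from production and dispose of it as hazardous waste.

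If total capacity also matters, assay unmasked juice by CUPRAC, where these contributions are nearly additive. Mix 2 mL of diluted juice with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, then read at 450 nm after 30 minutes. For protein-rich samples, substitute pH 7 urea buffer for the acetate, and do not expect mercury to improve additivity.

Finally, subtract the masked value for air pressing from that for nitrogen pressing. If the gain exceeds its uncertainty, divide the added cost per liter by the capacity gained per liter. Base the purchase on that figure.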